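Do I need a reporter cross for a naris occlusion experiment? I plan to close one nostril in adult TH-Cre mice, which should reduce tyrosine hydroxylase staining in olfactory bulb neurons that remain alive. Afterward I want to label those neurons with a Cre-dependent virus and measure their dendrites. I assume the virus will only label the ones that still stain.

Check before breeding. In neonatal prefrontal cortex after prenatal valproate, neurons lacking parvalbumin or cholecystokinin can contain Cre driven by those genes, making them accessible to virus. Adult bulb neurons could differ.

At your injection time, stain about three occluded and three sham mice for Cre protein, paired separately with TH protein and transcript. If Cre counts drop, inject earlier or make the cross. If they hold while the TH-negative fraction grows, pilot the virus with Cre-negative leak controls, then proceed, keeping labeled TH-negative cells and comparing them with shams.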